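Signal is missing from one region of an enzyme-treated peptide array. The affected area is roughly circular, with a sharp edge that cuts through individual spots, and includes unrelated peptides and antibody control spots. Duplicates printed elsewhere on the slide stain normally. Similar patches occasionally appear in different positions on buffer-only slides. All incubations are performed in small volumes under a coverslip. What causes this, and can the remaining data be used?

This is almost certainly an air bubble trapped under the coverslip. A sharp circular edge that cuts through spots marks where liquid failed to reach, and the changing positions on buffer-only slides argue against the enzyme or a systematic printing fault. Because the antibody controls are also blank, the bubble was probably present during an antibody or detection step.

The remaining data should be usable if the controls and background outside the patch are normal. Mask the area with a margin of one or two spots, excluding partly affected spots entirely, before normalizing. Record those values as missing rather than zero, and apply the same rule to every slide. Use the unaffected duplicates, flag them as single measurements, and confirm any important hits among them. Repeat the slide if you've lost both copies of key peptides or too many controls to normalize.

Check for bubbles from the enzyme step too, since these leave antibody controls looking normal. They would show as a patch of retained signal with a phosphatase, or missing phosphorylation with a kinase. Plotting the ratio between duplicates by slide position makes them easier to find.

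For the next run, bring solutions to incubation temperature so they release less gas on the slide, spin them briefly, and avoid expelling the last bit from the pipette. Lower the coverslip slowly from one edge and inspect it under angled light. If you see a bubble, float the coverslip off in buffer and reapply it, because pressing can scratch the spots. Use a humid chamber and keep the surface wet between steps.

If patches persist, switch to raised-edge coverslips or a gasketed chamber. Often the easiest solution is to reserve the coverslip for precious enzyme and do the blocking and antibody steps in a few milliliters in a rocking tray.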